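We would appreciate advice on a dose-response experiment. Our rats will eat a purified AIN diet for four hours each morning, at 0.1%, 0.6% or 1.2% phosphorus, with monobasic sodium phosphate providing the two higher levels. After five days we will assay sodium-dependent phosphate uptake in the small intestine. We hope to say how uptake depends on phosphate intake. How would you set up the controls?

The natural first move is to even out sodium with NaCl. However, each step up in your supplement is also a step up in acid, which NaCl cannot mimic. With short daily meals, diets like yours can make uptake go up as phosphate goes up. That pattern is absent from rat jejunal vesicles when the diets all sit at pH 7.2. Whether acidity or something else, such as the base diet, accounts for the contrast, you need a series in which phosphate varies and pH does not.

Make that series from your own base. Per kilogram, use 18.9 g K2HPO4 with 8.1 g NaH2PO4 for 0.6%, and 41.3 g with 17.7 g for 1.2%. Include their sodium and potassium in your mineral totals, as the top dose supplies almost 2% potassium. Confirm the match by measuring water slurries prepared in the same way.

Not every lab sees the same response, so feed small groups the original and blended diets alongside the 0.1% control, sampling one segment at one time of day. Base your phosphate dose-response curve on the matched series.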